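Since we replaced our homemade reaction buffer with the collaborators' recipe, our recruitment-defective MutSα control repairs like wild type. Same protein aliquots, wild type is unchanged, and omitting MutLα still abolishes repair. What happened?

Most likely the new buffer has a lower ionic strength. Many recruitment mutants weaken the MutLα interaction without abolishing it, and low salt can restore repair, probably by stabilizing what remains. That repair still needs MutLα, and even an ordinary 100 mM KCl can hide the defect. Wild type would look unchanged if it was already near its maximum. Replacing chloride with glutamate or acetate, or adding a crowding agent such as PEG, can do the same.

Compare the recipes line by line, counting salt from the protein stocks. Then run both proteins in the old buffer, the new buffer, and the new buffer with KCl added to reach roughly 100, 125 and 150 mM total salt. If the mutant drops out while wild type holds, you have your explanation and your working condition. Use that same total salt in any nicking assays.

Include a reaction without MutSα, especially if the recipe contains manganese, which can let MutLα nick DNA without normal recruitment. Dependence on MutLα doesn't exclude that bypass. If repair persists without MutSα, use magnesium as the only divalent metal.

If salt doesn't separate them, swap the remaining differences one at a time, starting with any crowder, then magnesium and ATP. Use early time points and less MutLα, since a saturated endpoint can hide a severalfold defect. Meanwhile, your old buffer remains a valid fallback. If you need a control that is dead in either, use a mismatch-binding mutant such as human MSH6 F432A.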